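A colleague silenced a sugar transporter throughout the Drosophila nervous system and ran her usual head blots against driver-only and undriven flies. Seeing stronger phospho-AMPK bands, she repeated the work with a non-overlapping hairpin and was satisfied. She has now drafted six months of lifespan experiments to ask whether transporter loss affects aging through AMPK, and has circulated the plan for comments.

Repeat the blot against matched non-targeting hairpins, such as luciferase RNAi, under the same driver before starting any lifespans. Neuronal hairpin expression alone can increase head phospho-AMPK roughly two- to threefold. Her existing controls miss this, and her second hairpin may simply reproduce it, so the plan's premise is unproven.

She should raise the genotypes together, use shared gels, and test the normalized ratio of knockdown to non-targeting signal, giving its confidence interval. The artifact is not widely characterized, but comparing non-targeting with driver-only flies will show its size in her hands.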